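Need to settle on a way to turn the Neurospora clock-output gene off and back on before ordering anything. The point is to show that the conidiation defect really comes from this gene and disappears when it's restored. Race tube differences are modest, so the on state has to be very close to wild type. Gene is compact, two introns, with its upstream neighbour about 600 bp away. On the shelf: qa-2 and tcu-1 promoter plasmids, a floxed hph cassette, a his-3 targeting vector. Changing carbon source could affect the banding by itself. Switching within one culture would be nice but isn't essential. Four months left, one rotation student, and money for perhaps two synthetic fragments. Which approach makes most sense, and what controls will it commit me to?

I'd delete the gene and complement it at his-3 under its own promoter. That tests causation and gives you the best chance of wild-type level and rhythmic expression. The qa-2 promoter brings the carbon source problem, and tcu-1 also replaces the native regulation. Cre excision would need a Cre source and leave a loxP scar that could itself cause a modest phenotype. If you do go that way, insert the cassette about 7 bp before the start codon, since a scar in a short intron may impair splicing even with the splice signals intact. Results vary at both positions, so first check that excised strains band like wild type.

Check the Fungal Genetics Stock Center for an existing knockout first. Otherwise, replace only the coding sequence with hph, using 1 kb flanks in a mus-51 or mus-52 host and leaving the 600 bp intergenic region intact. Cross to obtain a homokaryotic deletion in a his-3, ras-1 bd background with normal mus function. Meanwhile, amplify the gene with its introns, the whole upstream interval and about 500 bp downstream, and clone it into your his-3 vector. Transform the deletion strain, purify homokaryons through microconidia, and verify integration. You shouldn't need synthesis, and three months is plausible if the cross starts early.

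You'll need to compare the intact-gene strain with empty vector, the deletion with empty vector, and two or three independent complemented isolates, all histidine prototrophs in the same background. Run at least six race tubes per strain in three independent experiments, using one medium batch per run at 25°C, with a day in light before constant darkness. Score period, growth rate and conidiation blind, and decide beforehand how close counts as rescue. Use RT-qPCR to check the restored transcript across a circadian cycle and confirm that the neighbour's expression is unchanged.

If rescue is partial, try a longer upstream fragment or restore the gene at its native locus, since his-3 can shift expression. Use tcu-1 only if switching within one culture becomes essential. Copper represses it and the chelator BCS induces it, so you would need to titrate both and run wild type under each condition.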